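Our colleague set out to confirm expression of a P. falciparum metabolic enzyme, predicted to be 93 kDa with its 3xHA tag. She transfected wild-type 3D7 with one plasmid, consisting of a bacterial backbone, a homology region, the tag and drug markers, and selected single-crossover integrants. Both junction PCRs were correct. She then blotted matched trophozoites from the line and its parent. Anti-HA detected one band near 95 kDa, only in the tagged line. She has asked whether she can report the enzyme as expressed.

**Review.** Her reading is sound, and the parent is the appropriate negative control.

A band at this position can be ambiguous in parasites edited with a pDC2-type plasmid encoding 3xHA-Cas9. The nuclease may still be made after selection ends, producing a signal around 168 kDa and a presumed breakdown product around 95 kDa. Because the parent lacks both, those lines need a control that expresses tagged Cas9 without the tagged target.

This line, however, was made by single-crossover recombination in wild-type parasites, and its only plasmid encodes no Cas9. There is no nuclease to persist or break down. A Cas9 control lane or an anti-Cas9 blot would add nothing, so she can finish the validation in the ordinary way.

1. She should file the two junction PCRs with a PCR for the unmodified locus. The latter shows whether untagged parasites remain in the population.
2. She should record the smears and parasite numbers used for the lysates, so that readers can see the samples were comparable in stage and amount.
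3. She should show a loading control or total protein stain. An empty parental lane is meaningful only if protein was loaded and transferred there.
4. She should keep an unsaturated image of the full membrane with its markers. An apparent mass near 95 kDa agrees with a prediction of 93 kDa, given the precision of a routine gel.
5. She should repeat the blot on an independent harvest, as she would for any new line.

With those routine items in place, she can assign the band to the tagged enzyme, because integration is correct, the size fits and the parent lacks the signal. Her report can state that the enzyme is expressed in trophozoites. She can then move on to other stages or to localisation, keeping the parent as her negative control.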